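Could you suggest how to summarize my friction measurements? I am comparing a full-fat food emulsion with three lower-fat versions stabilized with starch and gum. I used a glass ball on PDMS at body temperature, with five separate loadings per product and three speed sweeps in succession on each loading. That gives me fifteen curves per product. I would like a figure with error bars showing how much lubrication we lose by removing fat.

Make three panels, one for each sweep number, and include the first. At every speed, calculate each product's mean and standard deviation from its five first sweeps, then repeat for the second and third. Compare products within panels against log speed.

Your fifteen curves represent three states of the material, because each pass works the emulsion further. Thickened lower-fat versions can lose friction faster than the full-fat one, so dismissing the opening sweep as running-in could hide most of the loss you want to show. Combining all fifteen would shrink it too.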